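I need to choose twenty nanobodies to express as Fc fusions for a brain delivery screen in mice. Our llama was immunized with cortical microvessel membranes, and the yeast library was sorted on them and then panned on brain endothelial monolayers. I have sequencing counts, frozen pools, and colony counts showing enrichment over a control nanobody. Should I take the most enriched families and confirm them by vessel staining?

Repeat the panning with subtraction on the endothelial cells' own matrix before ranking anything. Microvessel membranes carry extracellular matrix, and monolayers deposit it, so your leading families may be mostly matrix binders. These would beat your control and outline vessels by staining basement membrane. Collagen depletion would probably leave most of them.

Allow a week for cultures to deposit matrix, decellularize without enzymes, and confirm that matrix remains. Beginning with the sorted pool, apply 8 × 10⁶ induced yeast per blocked well of a six-well plate, covering diversity tenfold. Rock for two hours at 4°C in PBS with 1% BSA. Transfer unbound yeast and two washes to live cells for two hours, wash three times, and regrow the cell-bound yeast. Do this every round until the fraction recovered on cells is well above both the fraction recovered on matrix and your control.

Choose your twenty from clones that individually prefer cells to matrix. Support for this procedure comes from one lamprey library, so require each fusion to bind both live cells and brain sections before dosing mice.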